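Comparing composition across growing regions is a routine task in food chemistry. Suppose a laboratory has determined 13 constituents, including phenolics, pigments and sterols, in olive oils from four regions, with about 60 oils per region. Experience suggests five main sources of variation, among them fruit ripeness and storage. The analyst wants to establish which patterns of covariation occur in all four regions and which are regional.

Fit all regions in one model, constrain some components to have identical loadings, and judge sharing by how little fit is sacrificed. This is common and cluster-specific simultaneous component analysis.

The familiar alternative, demanding Tucker congruence of .95 between separate PCAs, overlooks much real sharing. Each solution carries its own sampling error, and rotation may leave common and regional patterns entangled. Identical components often fail even after rotation to maximal congruence, so a coefficient near .89 is weak evidence of a difference.

1. Standardize each constituent within regions. With only four regions, make each its own cluster, so that no search for clusters is needed.

2. Fix the total number of components, Q, here five. If you must rely on a scree plot, try its second choice too, since it often undercounts.

3. Write the nᵢ oils of region i as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with Q−s common loading columns in C and s regional columns in Bᵢ. Scores are uncorrelated and have unit variance within regions.

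4. Obtain a starting C from the pooled data and a starting Bᵢ from each region's residuals.

5. Compute the singular value decomposition Xᵢ[C, Bᵢ] = UDVᵀ and put Fᵢ = √nᵢ·UVᵀ. Regress the stacked data on the common scores to renew C, and each region's data on its specific scores to renew Bᵢ. Repeat until the fit stabilizes.

6. For every s from 0 to Q, calculate R(s) = 1 − residual sum of squares/total sum of squares. Select the s with the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], and examine the curve for the endpoints, which this ratio cannot select. When Q is below four, use the smallest interpretable s after which gains are slight.

7. Rotate common and regional loadings separately, and report C as shared. Confirm that different starts agree, and examine adjacent models.

Closely similar regional components may be classed as common, and the model cannot express correlations between common and regional scores. Its reliability with so few groups is not established, so check recovery on simulated data of the same dimensions, including data with nothing shared.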